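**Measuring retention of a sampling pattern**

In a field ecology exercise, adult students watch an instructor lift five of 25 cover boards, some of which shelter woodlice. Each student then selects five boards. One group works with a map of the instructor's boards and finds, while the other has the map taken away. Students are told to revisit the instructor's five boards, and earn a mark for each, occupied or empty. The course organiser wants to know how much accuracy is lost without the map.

When learners are meant to collect rewards, hiding a demonstration can prompt a minority to repeat it wholesale, failures included. Their errors pass for forgetting in an average, so individual strategies must be classified first. Here, however, repeating the whole set is the assignment. A student who returns to an empty board is correct, and faithful copying cannot inflate the error count. The ordinary comparison therefore serves. Count the instructor's boards that each student missed, subtract the map group's mean from the other group's mean, and report the difference with a confidence interval.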